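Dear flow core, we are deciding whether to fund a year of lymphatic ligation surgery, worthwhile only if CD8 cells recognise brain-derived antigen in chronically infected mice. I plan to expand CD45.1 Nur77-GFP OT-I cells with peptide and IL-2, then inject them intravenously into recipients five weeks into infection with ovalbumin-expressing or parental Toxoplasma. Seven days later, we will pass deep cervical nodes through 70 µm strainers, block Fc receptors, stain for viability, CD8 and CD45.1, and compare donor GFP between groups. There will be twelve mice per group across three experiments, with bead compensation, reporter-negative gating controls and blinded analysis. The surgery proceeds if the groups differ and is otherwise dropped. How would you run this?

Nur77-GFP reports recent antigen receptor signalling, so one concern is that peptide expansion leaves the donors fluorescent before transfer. Parental-infected recipients will reveal the background left after a week, but they cannot show that a real response would rise above it. Is there any evidence in this design that a negative result would be trustworthy? Compensation, gating controls and blinding make the fluorescence measurement reliable. They do not establish that one late snapshot of a transient signal captures recognition in previously activated cells, and the whole funding decision rests on that.

From principles alone, the reporter might still be expected to work. It took direct measurement in this system to suggest otherwise. Seven days after transfer into chronically infected mice, expanded OT-I cells can have indistinguishable GFP whether or not the parasite makes ovalbumin, yet the share that has divided extensively is severalfold higher with antigen. The evidence comes from one model and the mechanism is unresolved. Even so, equal GFP would be an unsafe reason to abandon the surgery, and measuring division in the same cells is a cheap way to expose the discrepancy.

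I would keep the twelve mice per group and the day-seven harvest, add CellTrace Violet just before injection, and make the fully diluted fraction of CD45.1 donors the primary outcome. The comparator should remain parental infection, since non-draining nodes can contain just as many divided cells. Fund the surgery if the ovalbumin group reproducibly exceeds that control, whatever GFP shows, and leave the drainage route for ligation to test.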